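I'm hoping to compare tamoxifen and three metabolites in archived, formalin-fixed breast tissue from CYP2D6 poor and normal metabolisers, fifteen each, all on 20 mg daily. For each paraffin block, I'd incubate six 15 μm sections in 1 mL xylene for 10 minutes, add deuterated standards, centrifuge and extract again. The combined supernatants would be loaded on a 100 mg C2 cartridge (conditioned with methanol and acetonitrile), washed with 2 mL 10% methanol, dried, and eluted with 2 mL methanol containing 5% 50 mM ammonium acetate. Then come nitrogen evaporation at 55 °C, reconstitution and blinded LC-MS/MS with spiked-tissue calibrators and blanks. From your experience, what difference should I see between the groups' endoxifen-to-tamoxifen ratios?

A tamoxifen molecule in excised tissue first sits in formalin, where metabolism stops, then passes through alcohols and xylene into wax. Some drug will leach out, and endoxifen, a phenolic secondary amine, may be lost or react to a different extent. Standards added later cannot correct this. However, processing is independent of genotype, so it should shift both groups' ratios similarly. Erasing the expected contrast would take a severalfold differential bias, which is unlikely in blocks of comparable age and handling.

During extraction, the molecule dissolves in xylene and reaches the cartridge. Breakthrough is a fair concern, because ethyl chains offer almost no hydrophobic retention from that solvent. But C2 silica also has many accessible silanols, which hold amines by polar and ionic interactions, and xylene competes poorly for them. All four analytes should therefore largely stay while the wax passes. They remain through the weak aqueous wash, then leave when methanol and ammonium ions displace them. Partial losses here or during evaporation are shared by the deuterated standards, and would matter only if endoxifen fell below quantification, a limit the low spiked calibrators will establish.

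Poor metabolisers should thus show clearly lower endoxifen-to-tamoxifen ratios, as a rough pharmacological estimate a quarter to a half of those in normal metabolisers. CYP2D6 is the main route from N-desmethyltamoxifen to endoxifen, so tamoxifen itself should be similar between groups and N-desmethyltamoxifen somewhat higher in poor metabolisers. Some overlap is likely, especially if any normal metabolisers took CYP2D6 inhibitors.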